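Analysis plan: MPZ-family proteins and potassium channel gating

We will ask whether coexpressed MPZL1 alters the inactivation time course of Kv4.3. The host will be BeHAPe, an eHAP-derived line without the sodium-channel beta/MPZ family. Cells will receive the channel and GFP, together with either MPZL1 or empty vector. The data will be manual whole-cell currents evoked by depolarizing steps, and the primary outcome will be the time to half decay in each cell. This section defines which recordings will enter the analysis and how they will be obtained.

Each trace arises from one cell that has been detached, separated from its neighbours and sealed to a pipette. Standard separation, by repeated pipetting in fresh medium, raises blebs on BeHAPe cells and could leave us with no seals to analyse.

Both groups will therefore be handled in conditioned medium with minimal shear. We will harvest IMDM with 10% serum from cultures held for a week beyond confluence, pass it through a 0.22 µm filter and hold it at 4°C. At 24 hours after transfection, cells will be released with Versene, rinsed and suspended in that medium, and immediately sieved through 10 µm nylon in place of most pipetting. They will rest overnight in it at low density, divided among several dishes.

We will include smooth cells of comparable fluorescence whose recordings end within about 30 minutes of entering the bath. Support for this preparation is qualitative and comes from sodium-channel work in a single laboratory. A pilot will therefore establish our seal rate and suitable current limits for Kv4.3.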